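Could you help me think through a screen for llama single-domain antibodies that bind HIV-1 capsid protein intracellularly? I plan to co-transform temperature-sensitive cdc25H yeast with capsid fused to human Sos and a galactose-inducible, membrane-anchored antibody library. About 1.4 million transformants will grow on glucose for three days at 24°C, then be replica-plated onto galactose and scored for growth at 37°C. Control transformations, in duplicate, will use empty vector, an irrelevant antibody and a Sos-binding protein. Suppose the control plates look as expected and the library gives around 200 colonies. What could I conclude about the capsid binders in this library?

Let's follow a binder through to the colony count. It must be among your 1.4 million transformants, fold in the reducing cytoplasm, reach the membrane, find its epitope exposed on Sos-capsid and survive replica plating. Binders are lost at each step, so the screen will miss some. But growth only reports that the Ras pathway works at 37°C, and there are other ways to achieve that.

The main one is reversion or suppression of the cdc25 defect. Revertants can be present in the starting culture or arise during three days of growth on glucose, when each transformant produces many thousands of cells or more. Even a small revertant sector can transfer and grow. Your 200 colonies represent just one in 7,000 transformants, a rate that this background could readily supply. If each control contains roughly 2,000 transformants, that same rate predicts only 0.3 colonies per plate, so clean controls would be expected even if every library hit were a revertant.

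Another route is an antibody that binds Sos itself, recruiting the fusion without touching capsid. Your positive control shows that this would score. Such clones are probably a smaller share, particularly if the llama was immunised with capsid, but they would also be galactose-dependent and need their own test.

You could therefore conclude that you have about 200 candidates, but not yet that any binds capsid. I would expect a substantial share, quite possibly most, to be revertants. Patch them onto glucose and galactose at 37°C, and keep those that grow only on galactose. Then rescue their library plasmids and retransform fresh cdc25H cells alongside Sos-capsid, Sos alone or an unrelated Sos fusion. Sequence those that require both galactose and capsid. The number of distinct sequences is your minimum count of binders active in yeast cytoplasm, to be confirmed by co-immunoprecipitation.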